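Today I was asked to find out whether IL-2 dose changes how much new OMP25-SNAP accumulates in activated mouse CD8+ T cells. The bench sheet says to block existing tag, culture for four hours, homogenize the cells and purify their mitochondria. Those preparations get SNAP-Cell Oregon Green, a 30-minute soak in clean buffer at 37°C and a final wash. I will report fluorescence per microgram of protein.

Could that soak cost me signal? In living activated T cells it could, because mitophagy keeps sending labeled protein to lysosomes, making cells with rapid turnover look like poor producers. With those I would read straight after cold washes.

Here, though, the cells are broken open before they ever meet the dye. Purified mitochondria in buffer have no working autophagy pathway to carry the label away. I will follow the sheet, warm soak included, subtract the background from a tag-negative preparation, and compare the doses as planned.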